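An unbroken lawn of bacteria around a heavily loaded agar well seems to prove that the compound in it is inactive. Yet a greasy antibacterial peptide can clear a wide zone at a small dose and none at ten times that dose. The reason is unknown.

Flavonols, a family of plant compounds, can mislead similarly in broth. They may halt Staphylococcus aureus over a narrow range of concentrations while permitting growth above it, possibly through precipitation. These cases need not share a mechanism, but in each a water-shy substance has a response that rises and then falls.

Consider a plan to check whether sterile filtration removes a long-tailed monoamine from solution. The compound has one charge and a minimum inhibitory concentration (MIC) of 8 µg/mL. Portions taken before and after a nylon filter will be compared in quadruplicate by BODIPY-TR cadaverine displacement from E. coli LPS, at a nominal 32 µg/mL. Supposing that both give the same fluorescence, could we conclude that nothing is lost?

The plan infers the amount of a soap-like substance from its effect at a single high dose. Wherever a curve has a hump, two very different amounts can give one reading. Fluorescence here takes the place of zone width or growth inhibition, and the unfiltered portion may lie beyond the summit. A depleted filtrate could match it, or outshine it, so a serious loss could pass unnoticed.

Where the summit lies has to be learned from this assay, and few compounds have been examined. Monocationic amphiphiles can free much of the probe at a quarter of their MIC, but fluorescence can decline from roughly twice the MIC, even below their critical micelle concentration. The probable cause is self-quenching of probe in micelles formed jointly with LPS, so neither clear wells nor an LPS-free control excludes it. Dilute both portions to a nominal 1, 2, 4 and 8 µg/mL, and confirm that the curves climb. If filtration removes compound, the filtrate should need a higher nominal dose to reach the same signal.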